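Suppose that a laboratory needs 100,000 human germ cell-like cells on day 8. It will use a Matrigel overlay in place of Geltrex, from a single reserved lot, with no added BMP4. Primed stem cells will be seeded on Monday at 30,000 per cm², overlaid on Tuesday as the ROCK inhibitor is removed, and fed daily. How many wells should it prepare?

Variation between matrix lots is the usual threat to such estimates, but one lot will serve throughout. Less obvious is that the step which starts differentiation has been attached to a routine feed. When developing cells receive a cue can affect what they become, and extra wells cannot compensate for a lineage that never appears.

Tuesday's feed puts the overlay a full day after seeding. A calculation borrowing the Geltrex yield, roughly 20% on day 8, could therefore promise ample cells from plates that contain none.

With Geltrex, overlaying at about 2 hours produces germ cell-like cells beside amnion-like cells, whereas waiting 24 hours produces epiblast-like or amniotic cysts without them. The reason is unknown, and Matrigel may behave similarly, so run a pilot before fixing the number. Begin 4% overlays at 2, 12 and 24 hours. Include 10 µM Y-27632 in the two earlier overlays, withdrawing it 24 hours after seeding. Select the timing by day 3 TFAP2C, SOX17 and NANOG co-staining, then calculate the wells needed from that condition's day 8 count.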